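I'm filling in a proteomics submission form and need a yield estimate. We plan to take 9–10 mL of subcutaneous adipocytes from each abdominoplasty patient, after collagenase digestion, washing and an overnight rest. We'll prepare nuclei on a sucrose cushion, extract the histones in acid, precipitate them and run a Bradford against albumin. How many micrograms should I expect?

Your estimate hangs on the intermediate you collect along the way. An extraction can only recover what reaches it, so the final yield may say more about an earlier separation than about the starting material.

For you, that separation is the nuclear preparation, which in adipocytes can be inefficient and inconsistent for reasons nobody has established. I'd tentatively expect 25–70 µg, although that rests on one laboratory's protocol and yours may do better. You could easily mistake the scatter for differences between patients.

You can expect 80–140 µg if you leave the nuclear step out. The extract remains around 60–70% histone by Coomassie, probably because cells so full of fat contain little other protein and acid precipitates much of that.

Dounce the drained cells five times directly in 0.33 M sulfuric acid, trying one packed-cell volume. Only then take off the oil, after 10 minutes at 250 × g. Keep both the pellet and the watery layer, mix them, and rotate for 2 hours at 4°C. Clear for an hour at 100,000 × g, still cold, and precipitate the supernatant with 25% trichloroacetic acid before your Bradford.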